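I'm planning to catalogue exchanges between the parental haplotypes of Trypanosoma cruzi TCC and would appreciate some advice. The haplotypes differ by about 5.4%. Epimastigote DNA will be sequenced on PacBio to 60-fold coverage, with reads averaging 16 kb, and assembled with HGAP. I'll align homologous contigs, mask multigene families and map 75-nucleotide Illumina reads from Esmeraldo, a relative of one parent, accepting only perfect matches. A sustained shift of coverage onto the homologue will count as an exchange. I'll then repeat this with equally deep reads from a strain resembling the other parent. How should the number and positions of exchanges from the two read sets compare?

The two read sets should give about the same number of exchanges at essentially the same positions, with mirror-image coverage. Where Esmeraldo coverage passes from one contig to its homologue, the other strain's coverage should pass the opposite way.

Both sets report the same change of ancestry in the same assembly. At 5.4% divergence, a 75-nucleotide read spans about four differences between haplotypes, and only roughly 2% of reads would span none if the differences were randomly scattered. Perfect matching therefore separates the haplotypes well. If one strain is more distant from its corresponding parent, fewer of its reads will match, which can blur boundaries or hide a few short tracts but should preserve sustained shifts. Exchanges within masked families will be located only to the interval between informative flanks.

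Because the assembly is shared, any contig that accidentally joins the two haplotypes will also switch in both sets. Agreement confirms the ancestry assignment, while individual PacBio reads spanning each junction confirm that the join exists in TCC.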